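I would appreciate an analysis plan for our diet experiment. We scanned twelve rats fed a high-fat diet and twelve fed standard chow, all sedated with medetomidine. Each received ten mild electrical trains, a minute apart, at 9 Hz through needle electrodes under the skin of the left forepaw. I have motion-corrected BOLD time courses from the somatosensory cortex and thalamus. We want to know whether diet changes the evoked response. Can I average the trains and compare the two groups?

Yes, average the trains within each rat and compare the diets using all animals that pass your usual quality checks.

Group averaging becomes misleading when high-frequency trains are delivered directly to a hippocampal pathway such as the fimbria/fornix. There, the first train leaves a prolonged hippocampal signal in roughly half of sessions, probably from afterdischarges, and those sessions respond differently even to late trains. They need to be classified before averaging. Your electrodes are in the forepaw, and mild sensory stimulation does not evoke hippocampal afterdischarges, so that reason for dividing the animals is absent.

1. With diet labels hidden, apply the same exclusion criteria for motion and unstable physiology to every scan.
2. Define the right forelimb somatosensory cortex and thalamus from an atlas. Name the cortex as your primary region before looking at group differences.
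3. Convert each response to percent change, 100 × (signal / baseline − 1), taking the 12 seconds before that train as baseline.
4. Plot the individual traces to catch artifacts, and plot amplitude against train number to see whether habituation differs between diets.
5. Average the ten responses for each rat. Extract the mean amplitude in a fixed response window and the time to peak, giving one value of each per rat and region.
6. Compare diets with Welch's t-test. Report the difference and its 95% confidence interval, show each rat as a point, and correct the secondary tests for multiple comparisons. Your sample size is twelve per group before exclusions, because trains from the same rat are not independent.

When interpreting the result, check that breathing, temperature and sedation were comparable, especially if body weights differ. Diet can affect blood vessels as well as neurons, so describe any difference as a change in the BOLD response.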